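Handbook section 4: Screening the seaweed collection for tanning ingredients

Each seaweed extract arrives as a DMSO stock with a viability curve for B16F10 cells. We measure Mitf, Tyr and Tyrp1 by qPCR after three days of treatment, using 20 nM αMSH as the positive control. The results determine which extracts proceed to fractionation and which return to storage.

Screen every extract both alone and with a priming dose of αMSH. B16F10 monocultures lack keratinocyte signals, so extracts that amplify those signals can read negative despite a good positive control.

1. Titrate αMSH across 0.02–20 nM and take the highest dose leaving transcripts, tyrosinase and melanin unchanged, provisionally 0.2 nM. Stronger stimulation could hide amplification.
2. Include solvent-matched vehicle, priming-only and positive controls to verify that priming is silent and the cells respond. When space is short, run primed extracts first, since these can reveal either kind of stimulator.
3. Apply non-toxic extract doses and hormone simultaneously for 72 hours. Omit phenol red, which interferes with pigment readings.
4. Compute 2^(−ΔΔCt) against priming alone for primed wells and against vehicle otherwise. The interaction in a two-way ANOVA on ΔCt tests hormone dependence.
5. Because transcripts do not guarantee pigment, confirm primed hits by L-DOPA oxidation (475 nm) and cellular and secreted melanin (405 nm), blank-corrected and normalized to protein.

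How often priming uncovers a hit is unknown, so log both outcomes for every extract.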